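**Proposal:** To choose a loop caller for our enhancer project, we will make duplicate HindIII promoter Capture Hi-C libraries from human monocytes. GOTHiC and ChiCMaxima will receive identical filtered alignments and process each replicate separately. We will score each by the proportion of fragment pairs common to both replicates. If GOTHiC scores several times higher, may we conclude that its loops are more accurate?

**Review:** Uneven preprocessing often spoils software comparisons, but your shared alignments exclude it. My concern is a score that rewards perfect positional repetition in undersampled data. A method that reports only summits can find the same peak twice and get no credit, because noise has moved the tip. ChiCMaxima is such a method, so you might reject it for loops that recur a few fragments apart.

The conclusion wouldn't follow. Exact agreement near 50% for GOTHiC and below 10% for ChiCMaxima can occur with good replicates, even while GOTHiC overlaps active chromatin less often. Caller comparisons vary between laboratories, so examine this locally. Derive a tolerance from distances between nearest calls at each bait, beginning with 20 kb, and apply it equally to both callers. Report exact and tolerant agreement alongside CTCF, H3K27ac and H3K4me1 enrichment, which is indirect evidence of accuracy. Plan finer mapping before assigning any 20 kb match to a single enhancer.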